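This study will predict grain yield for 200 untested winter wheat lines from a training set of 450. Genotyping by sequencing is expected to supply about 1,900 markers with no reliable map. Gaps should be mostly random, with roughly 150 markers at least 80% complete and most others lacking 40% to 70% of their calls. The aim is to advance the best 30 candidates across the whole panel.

All markers with up to 70% missing will be retained, because this nearly always predicts better than a well-called subset as small as 150. Gaps will be imputed by random forest, and masked-call R² will not be an acceptance criterion. The advantage over marker means is greatest under heavy missingness, when recovery is poorest, so a recovery threshold would reject the imputer where it is most useful. The size of the gain depends on panel and trait and may be small.

Training lines and candidates will be imputed together for convenience, without phenotypes. Gaps will initially hold marker means. In order of increasing missingness, each marker's observed calls will be regressed on all other markers with 100 trees, whose continuous average will replace its gaps. Each pass will be scored as sum((new − old)²)/sum(new²). The matrix preceding the first increase will be kept, or the tenth if there is no increase. Several days of processor time will be reserved.

Ridge regression will be fitted to the training lines, and the 30 candidates with the highest predicted yield will advance.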